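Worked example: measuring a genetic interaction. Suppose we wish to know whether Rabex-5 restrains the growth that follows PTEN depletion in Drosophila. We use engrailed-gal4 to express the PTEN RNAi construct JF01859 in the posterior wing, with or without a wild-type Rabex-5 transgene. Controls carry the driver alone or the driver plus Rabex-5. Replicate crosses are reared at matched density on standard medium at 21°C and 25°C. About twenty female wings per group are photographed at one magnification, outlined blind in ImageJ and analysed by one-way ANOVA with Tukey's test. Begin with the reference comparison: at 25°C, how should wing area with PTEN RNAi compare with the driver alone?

The knockdown rests on a single RNAi construct, so an off-target effect or the stock's genetic background could contribute to wing size. To overturn our prediction, however, either would have to reduce growth enough to cancel the effect of depleting a major growth suppressor. Nothing here suggests that. PTEN opposes PI3K by dephosphorylating PIP3, and lowering it raises Akt and TOR activity, increasing cell size and number. Overgrowth is also the established phenotype of Pten mutant tissue, so the expectation does not depend on this construct. Background differences would tend to shift the whole wing modestly, whereas engrailed-gal4 directs extra growth to the posterior compartment. Using females reared at matched density removes two major sources of size variation, and Gal4 works well at 25°C.

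PTEN RNAi wings should therefore be larger than driver-only wings, with the added area concentrated in the posterior. This increase is the reference against which we measure any suppression by Rabex-5, allowing for what Rabex-5 does alone.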